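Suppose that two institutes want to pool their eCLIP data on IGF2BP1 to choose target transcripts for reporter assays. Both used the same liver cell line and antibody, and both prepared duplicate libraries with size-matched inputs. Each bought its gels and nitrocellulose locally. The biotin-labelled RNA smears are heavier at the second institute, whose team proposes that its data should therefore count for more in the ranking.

Weighting by smear intensity could reward the membrane. Some nitrocellulose products, including ones with little contaminating RNA, retain appreciable non-crosslinked sample RNA. This commonly supplies close to a tenth of the signal and occasionally a fifth or more.

First, split labelled immunoprecipitates from equal amounts of crosslinked and untreated cells across both products. Quantify the excised region at a shared, unsaturated exposure, subtract local background and divide crosslinked by untreated signal. Ratios below about five deserve attention, and untreated signal that falls on the other product points to retention.

The decision to pool, however, rests on sequencing, because visible retention usually disturbs enrichment little. Compare peak fold-enrichment over input between institutes, then between duplicates within each. Do likewise for significant peaks and for repetitive and abundant RNA families, and screen the inputs for foreign sequences. Evidence covers few products, so make this comparison yourself.

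If agreement is similar, rank targets by enrichment with equal weights. Otherwise, prepare libraries from one lysate on both membranes to separate membrane effects from other differences between the sites.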